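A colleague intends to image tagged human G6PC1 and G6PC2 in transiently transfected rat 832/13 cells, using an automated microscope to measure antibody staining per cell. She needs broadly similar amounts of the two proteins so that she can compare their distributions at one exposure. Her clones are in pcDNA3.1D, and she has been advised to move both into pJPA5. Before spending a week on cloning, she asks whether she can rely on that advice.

Yes, she can. For these two human proteins in this cell line, pJPA5 is an established fix. It increases G6PC2 greatly and G6PC1 modestly, so that they end up at roughly equal abundance. Her present clones would give much less G6PC2, and she could mistake its dim staining for a feature of the protein. Why the change works is unresolved, but it alters the amount of protein in the cells, so it applies to microscopy as much as to blotting.

She should move both inserts and keep the tags exactly as they are, so that one antibody reads both. The constructs should then be transfected on the same plate, stained together, and imaged at a single exposure that does not saturate the brightest cells. Empty-vector wells will supply the background to subtract. Because transient expression varies from cell to cell, she should summarize intensity over many transfected cells per well.

She has no need for a pilot to demonstrate the shortfall in pcDNA3.1D. She should start the cloning now and collect her images with the pJPA5 pair.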